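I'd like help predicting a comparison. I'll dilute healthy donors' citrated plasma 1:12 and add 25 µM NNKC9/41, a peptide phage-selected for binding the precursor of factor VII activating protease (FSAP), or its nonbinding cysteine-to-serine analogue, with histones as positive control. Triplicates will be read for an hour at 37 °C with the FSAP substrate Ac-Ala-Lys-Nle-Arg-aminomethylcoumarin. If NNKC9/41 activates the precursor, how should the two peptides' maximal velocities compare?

Let's start with what the reader sees, which is aminomethylcoumarin released by cleavage after arginine. The slope tracks active enzyme, so binding to the precursor alone gives us nothing. If NNKC9/41 triggers activation, we should see a short lag and then a steepening curve, which may flatten as plasma inhibitors capture FSAP or substrate is consumed.

What else could make that slope? Plasma contains the precursors of kallikrein, thrombin, factor Xa and plasmin, all of which can cut after arginine. To mislead us, one would have to be activated by NNKC9/41, but not by its close analogue, and cleave this substrate at a rate rivalling FSAP. Citrate holds back the calcium-dependent clotting steps. Contact activation remains possible, but the substrate sequence favours FSAP, and we have no particular reason to expect a peptide selected for FSAP binding to switch on factor XII. Background cleavage should be small and shared by both sets of wells.

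Could the peptide instead hide the signal? It would have to block the active enzyme or strongly quench the fluorophore. Binding the precursor does not imply blocking the active site, and an ordinary peptide at 25 µM absorbs negligibly at these wavelengths, so neither is a strong concern.

Now let's imagine there is no activation at all. Both peptides would give similar, shallow traces, while histones would give a clear rise. That outcome is easy to distinguish from the one we hope for.

So, if NNKC9/41 activates the precursor, we expect its maximal velocity to be clearly higher, probably severalfold or more, while the nonbinding serine analogue stays near plasma background. The exact ratio will depend heavily on how low that background is. An FSAP-blocking antibody would formally confirm the enzyme's identity, but the comparison should work as designed.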